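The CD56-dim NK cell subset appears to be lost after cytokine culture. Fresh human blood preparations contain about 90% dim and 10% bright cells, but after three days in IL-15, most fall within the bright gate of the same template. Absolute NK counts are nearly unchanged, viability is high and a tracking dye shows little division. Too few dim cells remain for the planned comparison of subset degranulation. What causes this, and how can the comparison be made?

The dim cells are almost certainly still there. IL-15 upregulates CD56, moving them into the bright gate. Stable counts, high viability and little division argue against either their death or overgrowth by bright cells.

The cleanest solution is to sort fresh CD3-negative cells into CD56-dim CD16-positive and CD56-bright CD16-low or negative fractions, culture them separately in identical IL-15, and compare them by origin. Bright cells are limiting, so start with a buffy coat. If coculture matters, label one fraction with a tracking dye and recombine them.

For degranulation, use K562 targets at about 1:1 for four hours, with anti-CD107a present throughout and monensin added after the first hour. Include a no-target control for each subset, since IL-15 can raise background.

Without a sorter, CD57 and KIR expression enrich for originally dim cells, although they miss some and cannot cleanly identify the bright ones. Avoid relying on CD16 at the endpoint because it is shed on activation. Alternatively, shorten priming to overnight and confirm that the subsets still resolve.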